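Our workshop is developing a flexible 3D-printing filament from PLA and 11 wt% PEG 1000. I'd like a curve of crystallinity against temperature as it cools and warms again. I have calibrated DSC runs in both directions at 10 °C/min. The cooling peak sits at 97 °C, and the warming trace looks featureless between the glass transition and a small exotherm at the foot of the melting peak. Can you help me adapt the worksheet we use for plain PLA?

The biggest change is to give cooling and warming their own crystal forms. For plain PLA, you would read a 97 °C peak and that exotherm as α′ throughout. At your PEG loading, however, cooling probably produces α. A modest amount of α′ can then build up too gradually to show a peak on warming, and its conversion to α explains the exotherm. Calling everything α′ would multiply the cooled crystallinity by about 1.3.

Set up the worksheet as follows.

1. Enter A(T) = 45.7 + 0.74T − 0.0011T² for α and B(T) = 20.9 + 0.74T − 0.0011T² for α′. These are fully crystalline enthalpies in J/g, with T in °C.
2. Convert each trace to specific heat and subtract the blend's liquid heat capacity.
3. Integrate what remains from the melt to each T. Divide by the filament's real PLA mass fraction, remembering that PEG above 10% may sweat out. This column is H(T).
4. Plot H/A for cooling and call its maximum Xα. Report that value, since the apparent decrease afterward is put down to rigid amorphous polymer.
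5. For warming, freeze Xα and calculate Xα′ = (H − XαA)/B. Plot their sum, expecting a gain of no more than about ten percentage points.
6. Once past the exotherm, plot H/A again.
7. Check that the two H columns meet just above the glass transition. Also compare the exotherm with plain PLA, which releases around 4 J/g when nearly 40% is α′. Yours should be much smaller.

Low-temperature α has little direct confirmation across grades, compositions and cooling rates. If you can, take X-ray patterns after cooling and while warming, looking for α reflections that develop low-angle α′ shoulders. Otherwise, mark the forms as assumed. Print A and B beside the curves too, because rival calibrations give larger percentages.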